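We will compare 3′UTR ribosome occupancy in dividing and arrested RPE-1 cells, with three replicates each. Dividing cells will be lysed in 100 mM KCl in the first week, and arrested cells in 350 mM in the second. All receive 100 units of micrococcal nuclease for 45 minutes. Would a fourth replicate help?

Comments: A major buffer component changes between groups, and anything so abundant can alter an enzyme's pace. Ammonium acetate, for example, slows iron-sulfur cluster assembly during mass spectrometry, possibly by competing for iron.

Here, salt probably slows the nuclease. Because 3′UTR footprints survive salt but succumb to digestion, their share can be higher at 350 mM. Arrest would get the credit, however many replicates you added. Evidence across labs is mixed, so check first.

1. Split one lysate between both salt levels, titrate the nuclease, and compare 3′UTR shares.
2. Give both groups identical salt, dose and time, starting from 350 mM and mild digestion to retain these footprints.
3. Process them together, and choose replicate numbers from the variation under those conditions.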